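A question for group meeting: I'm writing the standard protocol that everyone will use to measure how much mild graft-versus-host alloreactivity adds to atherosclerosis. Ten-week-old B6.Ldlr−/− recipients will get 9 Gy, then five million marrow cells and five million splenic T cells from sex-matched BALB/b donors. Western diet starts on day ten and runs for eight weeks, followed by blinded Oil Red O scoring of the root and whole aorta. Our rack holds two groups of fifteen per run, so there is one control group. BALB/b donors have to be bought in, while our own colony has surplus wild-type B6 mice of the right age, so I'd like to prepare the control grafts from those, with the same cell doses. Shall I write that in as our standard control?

A B6 graft is the usual syngeneic control, and it would match irradiation, cell doses and handling without causing graft-versus-host disease. Wild-type marrow brings in LDL receptor expression, but so does BALB/b marrow, so that does not separate your groups.

What else changes with the donor, though? After 9 Gy, the graft will largely replace the blood system, including the monocytes that become plaque macrophages. One group would build lesions with BALB/b leukocytes and the other with B6 leukocytes. The strains share H-2b, but their backgrounds differ in macrophage behaviour, T cell polarization and susceptibility to atherosclerosis. Findings vary between laboratories, so I cannot say how much of that would transfer with marrow here, but it could mask or distort the effect of alloreactivity. With only two groups you could not separate the two, and every run would inherit the ambiguity.

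The alternative is to keep the donor strain constant and withhold the mature T cells that drive the disease. T cells developing from the marrow should be largely tolerant of the host. This leaves the T cell inoculum unmatched, but that is much closer to the intervention you want to measure than a different genotype throughout the blood system. It also carries a risk of less complete engraftment, because donor T cells help clear surviving host cells. MHC matching and 9 Gy make that manageable, though worth checking. The extra purchase may be modest, since donors bought for spleens also supply marrow.

So no, I would not write in the B6 control. Give both groups five million T cell-depleted BALB/b marrow cells from the same pool, and add the five million splenic T cells only in the experimental group. In the first run, confirm comparable donor chimerism with a marker such as Ly9.1 on lymphocytes and strain genotyping of myeloid cells, since both strains are CD45.2. I am confident this is the better use of your single control group.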